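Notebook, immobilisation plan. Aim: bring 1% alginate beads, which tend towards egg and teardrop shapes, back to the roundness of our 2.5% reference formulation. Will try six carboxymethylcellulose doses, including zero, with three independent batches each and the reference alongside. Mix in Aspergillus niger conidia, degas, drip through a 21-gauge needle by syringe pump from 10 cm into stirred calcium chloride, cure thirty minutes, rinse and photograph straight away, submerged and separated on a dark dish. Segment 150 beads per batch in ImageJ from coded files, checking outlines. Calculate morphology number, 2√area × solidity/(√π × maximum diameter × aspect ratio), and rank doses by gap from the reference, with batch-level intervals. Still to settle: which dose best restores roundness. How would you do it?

The ranking depends on whether an egg or teardrop shape survives handling and imaging to lower the final score. The formula is equivalent-circle diameter divided by maximum diameter, multiplied by solidity and divided by aspect ratio. It equals one for a circle and has no units, so a dose that merely makes larger drops gains no advantage. Eggs lose marks for elongation, and tailed beads also lose solidity at the neck. Elongation is effectively counted twice, but that suits the defect being corrected.

A photograph could hide a tail pointing at the camera. However, separated, elongated beads tend to settle on their sides and show their long axes. Flattened beads could pass as round from above, but the stated problem is eggs and teardrops, and added viscosity should generally reduce flattening on impact. Faint tails could be lost against the dark dish, particularly with pigmented conidia, but the outline checks already address that.

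Carboxymethylcellulose may partly leach out during curing and rinsing. Its main job, though, is to steady the drop as it enters the bath, and the shape is largely fixed once the calcium alginate skin forms. A common curing time and immediate submerged photography limit differences from swelling or drying, while degassing removes distorting bubbles. High doses may be viscous enough to retain tails over the 10 cm fall, but that is a real outcome the dose series should reveal. The zero dose and concurrent reference anchor the comparison.

None of these risks seems likely to distort the ranking, so the plan can go ahead as written with fairly high confidence. Choose the dose with the smallest gap from the reference, treating doses that the batch-level intervals cannot distinguish as tied.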